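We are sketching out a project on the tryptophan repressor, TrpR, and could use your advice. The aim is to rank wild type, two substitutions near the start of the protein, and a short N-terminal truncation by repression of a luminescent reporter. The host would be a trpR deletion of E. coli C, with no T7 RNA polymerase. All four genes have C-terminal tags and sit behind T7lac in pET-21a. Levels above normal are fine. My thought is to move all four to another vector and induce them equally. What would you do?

I would find out what the present plasmids make before moving anything. E. coli U65 has no T7 polymerase either, yet a modified pRSFDuet-1 in that strain produces a different regulator, RutR, above native levels and under IPTG control. It remains open whether stock pET in your strain shares this behavior. If so, you can skip four cloning jobs.

1. Grow the wild-type construct at 0, 3, 10, 100 and 1000 µM IPTG, with an empty-vector culture alongside. Harvest everything at OD600 0.6.

2. Immunoblot for the tag and normalize to total protein. For a native reference, add a strain with the same tag on chromosomal trpR.

3. Keep the vector if the signal increases with dose and is sufficient. A constant signal is acceptable only if that level suits you. If there is none, too little, or too much without IPTG, try another promoter.

4. Blot all three variants, whichever vector you use. In the U65 system, RutR substitutions at positions 7 and 11 reduce the protein, and a short N-terminal deletion makes it undetectable. Should TrpR respond similarly, equal induction would make a scarce variant look like a poor repressor.

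5. Where levels differ and respond to IPTG, try holding the weaker construct at 1 mM while testing the stronger at 0, 3, 5, 10 and 15 µM. Pick the dose that gives matching bands on your own blot.

6. Measure luminescence with an empty-vector control at each chosen dose. This shows what IPTG does by itself, and provides a repressor-free baseline that uninduced cells cannot guarantee.

7. If a variant stays invisible, try a host with T7 polymerase. The missing RutR variants can be made in BL21(DE3).

Rank only the proteins you can bring to similar abundance in one host, and report the rest as unranked.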